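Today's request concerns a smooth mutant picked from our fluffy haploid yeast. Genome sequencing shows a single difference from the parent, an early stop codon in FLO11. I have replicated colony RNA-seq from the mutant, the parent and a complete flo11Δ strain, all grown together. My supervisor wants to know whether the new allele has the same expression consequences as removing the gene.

Do I need another smooth control? I would if I were attributing changes to colony shape, because deleting FLO11 alters many genes that smoothness alone may leave untouched. That question calls for something like cis3Δ, with FLO11 still expressed. Here, though, the question is whether a FLO11 allele behaves as a null, so the deletion's whole response is exactly the reference I want. I'll calculate both strains' log2 fold changes against the parent, compare their magnitudes, and contrast the two mutants directly. Close agreement would support calling the allele a null.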